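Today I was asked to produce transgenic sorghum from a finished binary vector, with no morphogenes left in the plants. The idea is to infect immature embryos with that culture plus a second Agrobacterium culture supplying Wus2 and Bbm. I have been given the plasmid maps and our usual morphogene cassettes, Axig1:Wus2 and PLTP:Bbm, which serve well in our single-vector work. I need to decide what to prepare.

Which cell do I want to regenerate? It has the trait and no Wus2 transgene, so its stimulus must come from a neighbour. Our past success with Axig1 shows only that a cell can make enough WUS for itself. Here that weak promoter could leave me empty-handed, however many embryos I dissect.

I will therefore get a vector with strong PLTP on both Wus2 and Bbm before infecting anything. Direct evidence on the promoter is limited, so I will judge a pilot by trait-positive, morphogene-free shoots, since good delivery alone would not settle it.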